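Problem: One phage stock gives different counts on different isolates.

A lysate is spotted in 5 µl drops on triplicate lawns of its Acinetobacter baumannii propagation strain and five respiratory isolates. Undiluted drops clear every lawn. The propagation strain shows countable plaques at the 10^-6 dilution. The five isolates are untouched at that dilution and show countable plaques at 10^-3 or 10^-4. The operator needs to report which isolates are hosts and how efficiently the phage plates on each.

Such counts arise when a particle's chance of starting a plaque differs between strains. On a less permissive lawn, more particles are needed to yield the same number of plaques, so the countable spots shift towards the concentrated end and the most dilute drops leave no trace.

In A. baumannii, a whole series that shows only clearing or nothing would leave infection unresolved. That calls for passage in broth and titration on a strain that does give plaques. Here, every isolate has countable plaques within its series, so replication is already demonstrated and passaging is unnecessary. Calculate efficiency of plating in the ordinary way.

1. For each lawn, select a dilution with well-separated plaques and count them. Check that neighbouring spots are consistent with the tenfold steps.
2. Calculate the titre as plaques divided by the product of volume in millilitres and dilution. For example, 15 plaques in 0.005 ml at 10^-4 would correspond to 3 × 10^7 PFU/ml.
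3. Average the three titres for each strain and note their spread. If the spots hold too few plaques for the precision you need, plate a larger volume in a full overlay.
4. Divide each isolate's mean titre by the mean on the propagation strain, using the same stock and session. Against a reference of 3 × 10^9 PFU/ml, the example would give an efficiency of 0.01.
5. Report all five isolates as hosts, giving each ratio together with the reference strain, medium and incubation temperature.

Use plaque counts for these ratios, since the last dilution that clears a lawn is a poor measure of infectious particles. The blank spots at 10^-6 are expected from the lower efficiencies and need no further investigation. The ratios describe plating under these conditions and do not measure how well the phage would work as a treatment.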